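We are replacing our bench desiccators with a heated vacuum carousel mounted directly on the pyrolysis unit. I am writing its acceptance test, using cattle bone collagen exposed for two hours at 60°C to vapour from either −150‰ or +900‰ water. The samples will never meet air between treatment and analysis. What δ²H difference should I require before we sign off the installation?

The usual benchmark is 17–25% exchangeable hydrogen, but it could fail a working carousel, even if halved for mild heating. It derives mainly from offline procedures, where re-adsorbed moisture possibly raises the figure.

With your arrangement, anticipate about 6% (roughly 5–10%), which means 60–65‰ between treatments. Calculate f = difference / (1050α), stating your fractionation factor α, and base acceptance on standards repeating to about 2.5‰. Investigate vapour delivery if f approaches zero, and moisture or contamination if it far exceeds 11%. Laboratories report mixed results, so run replicate pairs before fixing any limits.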